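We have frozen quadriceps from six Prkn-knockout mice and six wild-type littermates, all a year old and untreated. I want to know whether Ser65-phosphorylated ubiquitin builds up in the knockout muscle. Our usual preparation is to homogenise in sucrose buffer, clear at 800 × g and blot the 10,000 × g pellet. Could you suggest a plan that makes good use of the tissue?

Make your first comparison in total muscle lysate. In parkin-null flies, a preparation like yours misses most of the accumulated pS65-Ub. The mark sits on swollen, disrupted mitochondria, which may sink with debris or break into fragments too small to pellet. Whether mouse muscle behaves similarly needs testing.

1. Bead-beat a piece of each muscle directly in cold RIPA buffer with protease and phosphatase inhibitors. Dissolving membranes before discarding any pellet is the step that matters most.
2. Leave on ice for 10 minutes, then clear at 21,000 × g.
3. Blot 30 µg per mouse and divide each lane's pS65-Ub signal by its total-protein stain.
4. Confirm that the deubiquitinase USP2 removes the signal.

If you still want enrichment, fractionate tissue of both genotypes and run every pellet and supernatant beside total lysate. Adopt it only if any genotype difference survives. Good ATP5A recovery cannot settle this, since the damaged organelles in flies are depleted of that marker. Blank lysate lanes would mean only that the level is below detection.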